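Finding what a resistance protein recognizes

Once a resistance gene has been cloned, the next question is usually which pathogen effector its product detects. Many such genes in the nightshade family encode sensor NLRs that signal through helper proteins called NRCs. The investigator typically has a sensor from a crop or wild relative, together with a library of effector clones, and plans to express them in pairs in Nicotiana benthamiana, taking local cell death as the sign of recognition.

That reading holds only if the sensor is silent without its effector. A sensor from another species can activate N. benthamiana's own NRCs, killing every spot. It is tempting to blame overexpression or discard the gene, but a weaker promoter may not help, and genuine resistance genes can behave this way. The remedy is to remove the resident helpers and supply a suitable one.

Begin by growing wild-type and nrc2/3/4 knockout plants, and clone the donor species' NRCs and their N. benthamiana counterparts under the 35S promoter. Express the sensor alone in both genotypes. Death only in wild type implicates the resident helpers. The knockout is then essential, since adding a donor helper to wild type removes nothing.

Next, test each helper in the knockout with and without the sensor, starting with donor NRC2 for an NRC2-dependent sensor. This choice matters most, because even a donor helper can fire without an effector. Select a quiet one, and prove that it functions using a known compatible sensor and effector.

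For the screen, infiltrate every test spot on knockout leaves with sensor, chosen helper and one effector. Start at an OD600 of 0.2 and score after three days. Sensor plus helper is the negative control, and the known pair plus helper is the positive control. Retest each hit with an unrelated sensor and the same helper, which should cause no death.

Where the donor tolerates agroinfiltration, screen there first and carry forward only effectors that kill resistant but not susceptible accessions. Co-expressing sensor and effector in a susceptible accession is another way around autoactivity. Finally, confirm resistance by infecting stable transformants, since responding to overexpressed effectors does not ensure protection.

Replacement is unnecessary for sensors that are quiet and functional in wild type, and it does not apply to NRC-independent receptors. The evidence is narrow, and the mechanism and frequency of the mismatch are unknown, so pilot each new sensor.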